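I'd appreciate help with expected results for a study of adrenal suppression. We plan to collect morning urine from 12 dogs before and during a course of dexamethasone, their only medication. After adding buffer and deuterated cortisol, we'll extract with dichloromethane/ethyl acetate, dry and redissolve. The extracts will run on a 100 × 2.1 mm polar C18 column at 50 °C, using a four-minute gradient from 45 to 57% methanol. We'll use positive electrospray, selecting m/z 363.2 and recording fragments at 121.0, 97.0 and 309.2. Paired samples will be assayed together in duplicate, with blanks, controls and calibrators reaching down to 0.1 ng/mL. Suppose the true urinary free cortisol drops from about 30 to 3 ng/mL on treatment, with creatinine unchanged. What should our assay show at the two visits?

Your detector responds to anything that elutes with cortisol, forms an ion at m/z 363.2 and gives those fragments. The fragments at 121 and 97 are shared by many steroids, so the main question is whether something else could prop up the treated value. An extra signal equivalent to 3 ng/mL would turn a tenfold fall into a fivefold one.

Dexamethasone is the obvious candidate, since it will be extracted and appears only at the second visit. However, its protonated ion is at m/z 393.2, and its main in-source losses of HF and water give 373 and 355, all outside your selection window. It also normally elutes after cortisol on C18. If cortisol were absent altogether, urine containing dexamethasone should give essentially no peak in the cortisol position. Prednisolone would be more troublesome, but these dogs aren't receiving it.

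Cortisone, at m/z 361.2, has a heavy-isotope peak at 363.2 of roughly 3%, and some endogenous metabolites share cortisol's mass. To contribute, they would have to coelute on your shallow gradient, and appreciable interference would usually disturb the fragment ratios. They also derive from cortisol and should fall with it, so they are unlikely to create a floor. Extraction losses and ion suppression, which could hide signal, are corrected by the deuterated standard added at the start.

You should see about 30 ng/mL before treatment and about 3 ng/mL during it, a fall of roughly 90%, with the same proportional fall in the cortisol-to-creatinine ratio. The treated value is 30 times your lowest calibrator, so it should be comfortably quantifiable, with retention time and fragment ratios matching the standards at both visits.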